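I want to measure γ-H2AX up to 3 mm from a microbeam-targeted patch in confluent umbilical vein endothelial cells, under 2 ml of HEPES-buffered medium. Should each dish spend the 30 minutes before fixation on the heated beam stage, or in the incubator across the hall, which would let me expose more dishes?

Those options differ in whether the medium gets mixed mid-response. Cells that excite one another with secreted molecules can rely on a concentrated film of them just overhead, and currents carry that film off into a much larger volume.

That is probably why carrying brain endothelial cultures can decrease bystander damage even millimetres from the field. The evidence is slim and your cells come from another vessel, so treat it as a suspicion, but crossing the hall could buy you more replicates of an underestimate.

Use the stage, leaving dish and medium alone until you fix in place. If you need the throughput, first run both routines with separate shams and identical fixation times. Choose a band beforehand, say 1.5–3 mm, and subtract the carried dishes' excess over sham from that of the stationary ones. Switch to the incubator only if the difference is convincingly too small to matter.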